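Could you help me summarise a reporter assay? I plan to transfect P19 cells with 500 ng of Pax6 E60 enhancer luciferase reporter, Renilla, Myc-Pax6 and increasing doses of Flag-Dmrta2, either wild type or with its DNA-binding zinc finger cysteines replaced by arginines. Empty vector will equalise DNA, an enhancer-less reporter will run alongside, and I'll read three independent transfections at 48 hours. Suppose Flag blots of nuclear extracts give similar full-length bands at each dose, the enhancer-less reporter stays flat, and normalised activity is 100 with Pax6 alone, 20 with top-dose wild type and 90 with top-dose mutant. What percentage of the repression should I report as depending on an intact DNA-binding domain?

The DM domain of Dmrta2 folds around zinc ions held by cysteines and histidines. Replacing the cysteines with arginines collapses that fold and should abolish DNA binding. The mutant therefore shows how much repression survives without a working domain, provided that it still reaches the nucleus.

That is worth a moment's thought, because a misfolded protein could be degraded or stranded in the cytoplasm and would then look just as inactive. To explain your result, though, the nuclear mutant would have to be much scarcer than wild type. Your nuclear extracts show similar full-length bands at every dose, so mislocalisation does not account for the difference. The flat enhancer-less reporter also ties the effect to E60.

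Wild type lowers activity from 100 to 20, a repression of 80 units. The mutant lowers it from 100 to 90, a repression of 10 units. The share lost with the mutation is (80 − 10)/80, or 87.5%, so report about 88%. Calculate this within each of the three transfections and give the mean and spread alongside the dose curves.

You could write: "At the highest dose, wild-type Dmrta2 reduced Pax6-driven E60 activity by 80%, whereas the zinc finger mutant reduced it by 10% despite similar nuclear levels. Thus, about 88% of the repression depended on an intact DNA-binding domain."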